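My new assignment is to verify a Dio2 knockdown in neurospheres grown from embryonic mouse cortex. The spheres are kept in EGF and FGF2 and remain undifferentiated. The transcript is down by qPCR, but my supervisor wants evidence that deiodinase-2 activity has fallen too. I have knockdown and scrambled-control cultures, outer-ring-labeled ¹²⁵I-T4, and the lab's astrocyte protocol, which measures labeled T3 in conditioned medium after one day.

That protocol relies on astrocytes exporting T3. Young, precursor-rich brain organoids can fail to release detectable T3 despite having the enzyme, possibly because they keep it inside. Whether mouse spheres do so is uncertain, but two blank traces would tell me nothing about the knockdown. I will use sonicates, first checking that the controls have measurable activity.

I need age-matched spheres disrupted in chilled phosphate-EDTA-sucrose buffer. My trial tubes will hold 75 µg protein in 200 µL with 20 mM dithiothreitol, 1.5 nM T4 and 100,000 cpm repurified tracer, plus 10 nM unlabeled T3 in case deiodinase-3 attacks the product. Two hours at 37°C is my starting point, adjusted to keep conversion linear and below 20%. Then 400 µL cold methanol goes straight into each tube, so that protein-bound T3 is recovered for chromatography too.

I will compute capacity as 2 × net T3 share of counts × pmol T4 ÷ (mg protein × hours), using tissue-free tubes for background, and compare the groups across independent preparations.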